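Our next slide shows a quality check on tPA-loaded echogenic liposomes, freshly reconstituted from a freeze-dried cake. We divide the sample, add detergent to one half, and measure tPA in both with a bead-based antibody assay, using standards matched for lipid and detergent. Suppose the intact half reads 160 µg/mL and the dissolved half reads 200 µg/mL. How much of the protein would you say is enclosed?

Take the difference and divide by the total: 40 over 200 gives 20%. You would hesitate if we were following cleavage of a small peptide, because enclosed tPA can contribute to that signal before lysis. Laboratories see this to differing degrees, so with peptides you should test for protection from PAI-1 yourselves.

But look at our detector. Antibodies on beads cannot reach protein inside a liposome. The first reading counts exposed tPA, the second counts all of it, and the familiar calculation stands. Report 20% of tPA antigen as enclosed.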